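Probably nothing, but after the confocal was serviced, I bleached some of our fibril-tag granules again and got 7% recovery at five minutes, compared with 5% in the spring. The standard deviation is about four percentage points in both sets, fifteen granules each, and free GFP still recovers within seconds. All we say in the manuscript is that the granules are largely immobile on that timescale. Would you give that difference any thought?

No, I wouldn't. Recoveries of 5% and 7% at five minutes both mean that the granules are largely immobile, which is all you claim.

With fifteen granules per set and a standard deviation of four points, the standard error of the difference is about 1.5 points, so a gap of two is within ordinary sampling variation. Free GFP still recovering within seconds also shows that the serviced microscope detects mobile protein as it should.

Leave the sentence as it is and carry on with the manuscript. If you include the new measurements, give them as an independent repeat, since you have reproduced the result.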